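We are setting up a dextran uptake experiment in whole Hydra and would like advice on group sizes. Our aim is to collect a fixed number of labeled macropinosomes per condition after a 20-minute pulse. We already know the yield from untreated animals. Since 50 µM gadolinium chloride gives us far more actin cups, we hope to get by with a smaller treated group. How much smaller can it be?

Keep the groups equal. For each, divide your target vesicle count by the control vesicles per animal, using the same imaged area.

Under these conditions, gadolinium increases cups without a detectable increase in dextran-filled vesicles. Cups can accumulate by stalling or aborting, so their abundance does not establish how much gets engulfed. Shrinking the group threefold would probably leave you with a third of your target.

The evidence is limited and permits a modest change. Pulse both groups in parallel across at least three preparations, wash, and reduce numbers only if filled vesicles increase.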